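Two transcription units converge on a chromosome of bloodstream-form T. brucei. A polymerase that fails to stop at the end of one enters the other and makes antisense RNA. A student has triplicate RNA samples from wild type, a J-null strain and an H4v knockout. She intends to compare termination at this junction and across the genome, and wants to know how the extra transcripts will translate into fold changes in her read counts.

Write a window's wild-type antisense as S + B, where S rises k-fold in the mutant and B stays constant. The measured ratio is (kS + B)/(S + B), or 1 + f(k − 1), with f = S/(S + B). Sequencing depth cancels, but library chemistry sets f.

Suppose, for illustration, that S = B = 1 after poly(A) selection and k = 7. The ratio is 4. Depleting rRNA recovers roughly 10 to 100 times more baseline antisense. If that makes B = 99 while S stays at 1, the ratio becomes 1.06.

Such dilution is the probable, though unproven, reason that J-loss peaks appear with selection and nearly vanish with depletion. However, selection can only report RNA that it captures, and it barely detects the broad H4v-loss increase that depletion reveals.

She should therefore make both stranded libraries from every sample. Within each preparation, she should divide mutant by wild-type antisense in reads per million mapped reads, then score terminal peaks and whole-unit increases separately. Comparing wild type between preparations will show her actual background.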